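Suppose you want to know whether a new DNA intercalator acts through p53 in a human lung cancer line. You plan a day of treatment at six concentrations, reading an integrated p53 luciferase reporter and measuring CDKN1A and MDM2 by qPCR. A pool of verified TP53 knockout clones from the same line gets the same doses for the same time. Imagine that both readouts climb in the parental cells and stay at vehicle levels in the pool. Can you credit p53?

Notice that both responses disappear with the gene. Intercalators that destabilize nucleosomes can switch on an integrated p53 reporter without p53, and CBL0137 induces endogenous targets largely without it too, so agreement between luciferase and qPCR would not have been enough. Laboratories differ in what they find here, which is why you test your own cells with and without p53. But your design already does that, for both readouts, at matching doses and times. Go ahead and call this response p53-dependent.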